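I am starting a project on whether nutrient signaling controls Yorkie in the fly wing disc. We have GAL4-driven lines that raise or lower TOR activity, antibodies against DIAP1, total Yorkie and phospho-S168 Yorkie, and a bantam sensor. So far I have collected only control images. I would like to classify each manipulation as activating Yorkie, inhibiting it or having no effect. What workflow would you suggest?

Add transcriptional reporters before classifying anything, because your reagents can mislead in both directions. Raising TOR reduces DIAP1 protein and bantam activity with no apparent change in Yorkie activity. Lowering TOR makes Yorkie look active, more nuclear and less phosphorylated, although it occupies targets less and drives less transcription.

1. Examine fj-lacZ, ex-lacZ and a minimal Yorkie-responsive diap1 enhancer in every genotype, confirming their sensitivity with Yorkie knockdown. Never depend on ex-lacZ alone, which may miss TOR inhibition at 25°C but respond at 29°C.
2. Compare the antibody and sensor results with those reporters. Less DIAP1 with steady transcription suggests a route that bypasses Yorkie.
3. Resolve conflicts by chromatin immunoprecipitation from 150–200 discs per genotype, with IgG, unrelated-locus and knockdown controls. To get enough low-TOR tissue, induce inhibition throughout grown discs 8–10 hours before dissecting.
4. Assign categories from the reporters, ideally supported by occupancy and unchanged unrelated genes.

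The evidence behind these patterns is narrow, so let your controls decide. Score the pouch separately, since unproductive nuclear accumulation is not expected in hinge or body wall.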